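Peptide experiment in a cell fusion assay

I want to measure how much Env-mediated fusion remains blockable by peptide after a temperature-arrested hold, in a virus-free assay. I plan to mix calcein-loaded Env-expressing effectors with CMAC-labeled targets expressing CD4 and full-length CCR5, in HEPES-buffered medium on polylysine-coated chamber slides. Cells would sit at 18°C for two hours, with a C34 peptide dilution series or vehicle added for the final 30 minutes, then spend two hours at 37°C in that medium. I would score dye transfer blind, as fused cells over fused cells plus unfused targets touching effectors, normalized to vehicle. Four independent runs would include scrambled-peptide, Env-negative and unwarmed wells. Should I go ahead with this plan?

The main thing to check is whether the peptide timing matches your question. C34 binds the gp41 coiled coil after receptor engagement exposes it and before the six-helix bundle closes. Because the peptide stays in the medium during warming, it can act on sites exposed at either 18°C or 37°C. That would mislead if you were claiming that binding happened during the hold. You are asking how much fusion can still be blocked afterwards, however, and continuous exposure measures that. A washout would answer a different question.

Fusion might also slip through during the hold and appear as a peptide-resistant fraction. This is unlikely to be substantial at 18°C, and your unwarmed wells would reveal it. Conversely, the hold might advance Env only modestly, so nearly complete inhibition would be a legitimate result, though it would not prove that a particular intermediate had accumulated.

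The scoring could mislead if leaked calcein or overlapping cells mimicked fusion. Released calcein is charged and enters other cells poorly, CMAC is largely retained through its reaction with thiols, and the Env-negative wells expose background double labeling. Your denominator could shift if peptide altered cell contacts, but C34 acts downstream of CD4 binding, and polylysine helps keep the cells in place. Counting fused cells in the denominator also keeps successful pairs from dropping out of it.

Finally, peptide depletion or drifting pH could allow late escape. With peptide left in the wells, HEPES buffering and only two hours of warming, neither seems likely to dominate, and the dilution series will show whether inhibition reaches a plateau.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, with the outcome read as the fraction of dye transfer still blockable by C34 added after 90 minutes of arrest and present throughout warming.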